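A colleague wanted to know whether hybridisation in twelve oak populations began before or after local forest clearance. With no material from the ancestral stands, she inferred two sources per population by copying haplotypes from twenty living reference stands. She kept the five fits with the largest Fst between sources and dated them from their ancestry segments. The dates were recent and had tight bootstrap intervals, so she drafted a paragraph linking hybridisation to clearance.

Measure how differently the reference stands relate to the two sources before interpreting any date. The segments were recognised through those stands, and selecting for large source Fst does not ensure that they can separate the ancestries.

Return to all twelve fits. Pool segments by their most probable origin, omitting fits with a virtually absent minor source. Estimate each pool's Fst to every stand by Weir–Cockerham, allowing counts to vary by site and totalling numerators and denominators separately. Then compute:

Rst = average over stands of (Fa − Fb)² / [0.5(Fa + Fb)],

where Fa and Fb are that stand's distances to the sources.

Rank the fits, as no accepted threshold exists. Near the bottom, look for a single stand nearest to both sources, and repeat the dating independently. Such fits may give dates that are much too young, and bootstrapping does not capture error from unsuitable donors. That could reverse the conclusion about clearance.

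Rst is only a modest indicator, and its value in oaks needs checking. Simulate mixtures of known age, with their parents excluded from the references, before keeping the paragraph.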